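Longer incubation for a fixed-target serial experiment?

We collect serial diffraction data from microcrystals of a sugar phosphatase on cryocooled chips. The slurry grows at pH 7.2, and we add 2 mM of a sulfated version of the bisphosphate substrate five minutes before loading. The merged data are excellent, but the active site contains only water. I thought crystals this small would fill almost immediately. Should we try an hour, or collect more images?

Diffusion into microcrystals is usually fast, so check affinity first. A sulfated mimic can lose around a hundredfold in potency across 2.5 pH units, even where the true substrate still binds. Extra images cannot reveal an absent ligand.

Run IC50 curves at constant substrate, from pH 7.2 to well past the activity optimum. For a competitive inhibitor, convert each using Ki = IC50/(1 + [S]/Km), with the Km for that pH. Then [L]/([L] + Ki) gives a best-case occupancy at ligand concentration [L].

Grow the slurry as before, let it settle, and exchange the liquid for concentrated buffer at the tightest-binding pH it survives, containing nearly saturating analogue. Slurries retain plenty of mother liquor, so check the final pH. Every cryoprotectant and chip wash needs that same pH, buffer and ligand concentration. Exchange gradually if resolution drops, and accept the complex only if the omit map covers the whole molecule.

How widely this behavior applies is uncertain, but the assays will tell you about your enzyme without using any beamtime.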